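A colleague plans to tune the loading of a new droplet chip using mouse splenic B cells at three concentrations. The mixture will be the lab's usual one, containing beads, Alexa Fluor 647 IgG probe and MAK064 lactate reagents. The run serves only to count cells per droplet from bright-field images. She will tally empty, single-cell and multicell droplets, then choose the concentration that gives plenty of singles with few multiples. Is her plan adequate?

Yes, it is. These reagents do cause trouble when the aim is to read antibody secretion. With the lactate kit present, Alexa Fluor 647 fades in roughly 10–60% of droplets holding mouse splenic B cells, and IgG cannot be measured in those droplets. Such an experiment needs fading scored against kit-free cells and a separate kit-free estimate of population IgG.

Her result, however, comes entirely from bright-field counts. A cell is equally visible in those images whether the surrounding dye is bright or dim, and fluorescence plays no part in deciding which droplets enter the tally. Fading cannot alter the occupancy figures, so an extra run or an intensity cutoff would add nothing to her decision.

She should sample several fields at each concentration, count the droplets with zero, one, or at least two cells, and divide each count by the total examined. The plan can go ahead as written, and she should adopt the concentration with the best yield of single cells at an acceptable rate of multiples.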